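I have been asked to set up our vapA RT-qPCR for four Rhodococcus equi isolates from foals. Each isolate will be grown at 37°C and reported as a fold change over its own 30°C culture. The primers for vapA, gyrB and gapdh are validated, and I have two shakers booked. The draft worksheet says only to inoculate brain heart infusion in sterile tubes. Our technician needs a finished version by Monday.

Most people would reach for disposable tubes and trust the incubator to keep vapA off. But some plastics raise its transcript tens of times at 30°C, which could leave me reporting threefold for a contrast of a couple of hundredfold. Switching brands is no safeguard, since even lots differ.

So I will write "glass" beside every growth vessel, starters included. Starters go overnight in pH 7 broth at 30°C and 200 rpm. We will dilute to OD600 0.1, with 3 ml per loosely capped 16 mm glass tube and three independent cultures per isolate and temperature. We will harvest at matched growth phase, check that pH has held, and stabilize RNA promptly.

For each gene I will calculate Q = A^(Cq of 30°C glass − Cq of test), with A the measured amplification factor per cycle, then divide vapA's Q by the geometric mean for gyrB and gapdh. I expect roughly a hundredfold.

The evidence covers few strains. If we ever want disposables, several tubes per lot must first match glass at 30°C.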